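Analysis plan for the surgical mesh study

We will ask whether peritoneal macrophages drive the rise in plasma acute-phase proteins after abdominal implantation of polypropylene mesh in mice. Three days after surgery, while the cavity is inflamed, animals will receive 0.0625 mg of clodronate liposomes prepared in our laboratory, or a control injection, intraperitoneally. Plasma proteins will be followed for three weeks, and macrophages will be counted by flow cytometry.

The natural first analysis would relate plasma proteins to lavage depletion alone. However, this dose of Liposoma liposomes removes most Kupffer cells in uninflamed C57BL/6 mice, and our preparation may do so after surgery.

We will therefore quantify total and TIM4-positive macrophages in lavage, liver and omentum 24 hours after liposomes or PBS, in four implanted mice per group. Staining will be repeated at three weeks, including the TIM4-negative Kupffer cells that repopulate depleted liver. Pending independent evidence implicating the cavity, we will attribute group differences to macrophage depletion without assigning a tissue.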